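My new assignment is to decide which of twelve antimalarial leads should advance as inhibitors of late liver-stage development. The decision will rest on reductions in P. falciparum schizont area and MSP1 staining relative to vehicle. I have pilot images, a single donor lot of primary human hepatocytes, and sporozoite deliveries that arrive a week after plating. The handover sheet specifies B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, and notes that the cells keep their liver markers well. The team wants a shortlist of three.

First I must choose a medium in which untreated parasites grow and mature well, judging one additive at a time. If vehicle schizonts are already stunted, a real late-stage inhibitor has little left to reduce, and I could drop a good lead. The inherited cocktail risks exactly that. Its liver markers do not predict parasite growth, and neither does its containing three individually useful compounds.

My endpoints point to 0.5 µM IWP2 in serum-free Williams' E with B27. I will compare it with the base alone, the base with 10 µM SB431542, and the inherited recipe, sharing one sporozoite batch per run. Treatment starts the day after plating, with daily changes that resume after inoculation. Going back to serum medium would erase the IWP2 benefit.

I will compare area and MSP1 on days five and seven across three independent runs, also counting parasites and host nuclei. The cocktail stays only if it surpasses both the base and the best single additive.

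Then I can rank the leads. Since additives might act directly on the parasite, I will recheck my shortlist in base medium.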